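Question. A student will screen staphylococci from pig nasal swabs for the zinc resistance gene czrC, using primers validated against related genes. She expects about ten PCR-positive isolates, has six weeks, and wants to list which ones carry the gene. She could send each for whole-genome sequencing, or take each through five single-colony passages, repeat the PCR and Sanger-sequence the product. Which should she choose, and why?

Model answer. The familiar worry is amplification of a related gene, but the primers have been validated against that.

More important is that the second route confirms a result by reusing the process that produced it. Any weakness in that process is inherited by the confirmation, so agreement is likely whether or not the answer is true. Cell biologists meet this when timing protein export with cargoes released from a tether. If starvation slows the release, which is one possibility, every cargo on that tether will suggest slow transport, however many are tried.

Here the reused process is endpoint PCR, which responds to minute amounts of template. A swab holds many organisms, and a trace of their DNA could give a band, a repeat band and an excellent sequence match. The student's list would then be too long. Passaging looks like protection, but signals a thousand to millions of times below a carrier's can outlast five rounds. Lingering extracellular DNA is a plausible, unproven explanation.

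She should choose genome sequencing, which is practical for ten isolates. A Sanger-verified band identifies the template without showing that it belongs to the isolate. Using DNA from early purified cultures, she should require czrC to lie within recognisable flanking sequence, at a read depth similar to or above the chromosome's. Before calling any isolate negative, she should search its raw reads, because assemblies can omit plasmids.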